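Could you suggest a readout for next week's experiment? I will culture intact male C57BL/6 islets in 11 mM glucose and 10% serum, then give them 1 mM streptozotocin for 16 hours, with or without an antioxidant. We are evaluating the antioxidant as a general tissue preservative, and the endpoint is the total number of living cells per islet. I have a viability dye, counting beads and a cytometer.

Most people would start with a simple live/dead count of the whole preparation, and that is the right choice here.

Cell identity becomes an issue when islet death is reported as beta-cell death. Under your culture conditions, 16 hours of 1 mM streptozotocin reduces beta cells selectively, whereas 1.5 mM kills nearly everything. A claim about beta cells would call for separate counts. Your endpoint is total living cells, so a rescued cell of any type contributes equally.

Set up vehicle, antioxidant alone, streptozotocin alone and the combination, using equal numbers of similarly sized islets. Dissolve the streptozotocin just before adding it. After treatment, disperse the islets, include cells floating in the medium, stain, and add beads. Use heat-killed cells to place the dead gate. Calculate living cells per islet and express each condition relative to vehicle across several independent preparations.

Go ahead with the dye and beads you have. If the combination consistently leaves more living cells than streptozotocin alone, conclude that the antioxidant preserves overall islet viability.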